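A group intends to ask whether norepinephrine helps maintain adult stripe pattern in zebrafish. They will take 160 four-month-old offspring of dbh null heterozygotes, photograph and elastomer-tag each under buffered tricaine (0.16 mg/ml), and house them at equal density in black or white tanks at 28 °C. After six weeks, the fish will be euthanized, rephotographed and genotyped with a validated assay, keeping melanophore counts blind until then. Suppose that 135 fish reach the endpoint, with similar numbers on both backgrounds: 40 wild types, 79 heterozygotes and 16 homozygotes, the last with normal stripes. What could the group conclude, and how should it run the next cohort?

Heterozygous parents should give about 40 wild types, 80 heterozygotes and 40 homozygotes among 160 offspring. The first two classes finish almost exactly on target, while the homozygotes are 24 short. Meanwhile, 25 fish disappeared between tagging and the endpoint. It would be easy to blame the shortage on larval mortality, but fish that died as larvae were never among the 160. That explanation needs a starting group already poor in mutants, followed by a separate loss of 16% of young adults in six weeks, which is high for routine housing. The simpler reading is that most of the lost fish were homozygotes, although endpoint genotypes cannot prove it.

What might have killed them? Similar survival on black and white argues against background, density was matched, and 28 °C is ordinary. The tricaine is buffered and at a standard dose, but that standard is for normal fish. Animals without norepinephrine, and the epinephrine made from it, may cope poorly with the circulatory depression and hypoxia of anesthesia, especially when photography and tagging prolong it. That session is the leading suspect, and any record of deaths clustering just after it would strengthen the case.

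This limits what the stripes mean. Blind counts and a validated assay make scoring bias and misclassification unlikely, but the 16 mutants may represent only 40% of those enrolled. The group can conclude that some dbh nulls maintain normal stripes for six weeks. It cannot yet call norepinephrine generally dispensable, since the survivors may be the least affected fish. A larger cohort handled identically would risk repeating the same selection.

I would run the next cohort without the initial anesthesia and tagging. Genotype by skin swab at entry, photograph the fish awake in a narrow water-filled chamber, and preserve identity through individual housing on the assigned backgrounds, with a colleague holding the genotype key. Log every death by date and identity. If the mutants now survive, their stripes can answer the maintenance question. If they still die disproportionately, report an adult survival defect and restrict the pigment conclusion to survivors.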